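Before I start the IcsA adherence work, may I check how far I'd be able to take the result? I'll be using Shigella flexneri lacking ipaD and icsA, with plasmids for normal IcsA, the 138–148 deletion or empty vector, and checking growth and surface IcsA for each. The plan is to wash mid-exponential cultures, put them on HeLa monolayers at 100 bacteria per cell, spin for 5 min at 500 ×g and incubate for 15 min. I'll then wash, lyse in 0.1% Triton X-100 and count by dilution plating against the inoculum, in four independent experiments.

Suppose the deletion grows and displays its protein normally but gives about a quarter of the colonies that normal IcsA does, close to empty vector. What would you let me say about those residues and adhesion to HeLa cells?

The spin brings these non-motile bacteria onto the cells, and the washes then select those that hold on. Could forced contact manufacture your difference? The strains would have to sediment differently, which is unlikely for near-identical bacteria, and empty vector already shows how much sticking the spin allows without IcsA. Without IpaD they can't invade appreciably, so colonies represent attached bacteria.

With growth and surface display normal, I'd let you say that residues 138–148 are required for IcsA-mediated adhesion to HeLa cells in this ipaD background, and that deleting them removes nearly all of IcsA's contribution. Whether they touch a receptor themselves or shape the binding site is a separate question.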